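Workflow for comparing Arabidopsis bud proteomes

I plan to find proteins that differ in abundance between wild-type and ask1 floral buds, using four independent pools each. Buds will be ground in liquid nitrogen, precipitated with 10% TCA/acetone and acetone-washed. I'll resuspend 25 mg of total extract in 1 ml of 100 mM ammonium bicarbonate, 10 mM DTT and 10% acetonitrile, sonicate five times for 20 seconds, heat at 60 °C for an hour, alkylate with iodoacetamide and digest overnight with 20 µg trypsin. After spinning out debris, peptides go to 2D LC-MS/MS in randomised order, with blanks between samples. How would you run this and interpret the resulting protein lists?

The extraction sets which proteins you can compare. With no detergent in the buffer, I would wonder about membrane proteins staying insoluble and leaving with the debris. Some will, especially those with many membrane-spanning helices. However, you digest the whole suspension before spinning, so trypsin can still release peptides from exposed loops and domains. More importantly, both genotypes go through the same extraction, so a protein recovered poorly from one should be recovered about as poorly from the other. To create false differences, recovery would have to depend on genotype, and there is little reason to expect that after both have been denatured in TCA/acetone. The cost is thinner coverage of membrane proteins, which needs only a sentence in the methods.

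At the bench, collect buds at matched stages and the same time of day, and process wild-type and mutant pools side by side. Alkylate in the dark with iodoacetamide in excess over the DTT thiols, confirm digestion from the missed-cleavage rate, and load equal amounts of peptide. Keep the randomised order and the blanks.

Search all eight samples together at a 1% false discovery rate for peptides and proteins. Quantify each pool separately by normalised peptide intensities or spectral counts, and compare four against four with a moderated test suited to that data type, correcting for multiple testing. Treat proteins seen in only one genotype as candidates, since a missed identification does not establish absence. Because ASK1 is part of SCF ubiquitin ligases, proteins that rise in the mutant could be stabilised substrates or downstream effects.

Run the workflow as planned, and read the proteins that change consistently across pools as abundance differences between ask1 and wild-type buds, within the mainly soluble proteome that you sampled.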